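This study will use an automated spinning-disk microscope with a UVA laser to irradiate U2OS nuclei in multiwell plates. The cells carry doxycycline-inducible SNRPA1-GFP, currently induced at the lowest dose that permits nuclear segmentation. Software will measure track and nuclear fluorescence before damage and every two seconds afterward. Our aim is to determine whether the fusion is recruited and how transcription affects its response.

The primary analysis will compare recruitment across expression levels and treatments. At minimal induction, splicing may occupy most of the fusion, so a plate average could look negative despite abundant binding sites.

1. We will add doxycycline doses giving roughly two to four times the current expression and bin nuclei by their initial brightness.
2. Minimally induced wells will receive vehicle, the transcription inhibitor DRB (50 μM), or the splicing inhibitor spliceostatin A (100 nM). Dosing will be staggered so that each well is irradiated after one hour.
3. The endpoint will be the background-corrected track-to-nucleus ratio divided by its starting value. Recruitment must exceed one by more than the variation in undamaged regions and be absent in GFP-only wells.

We predict nearly flat traces in dim vehicle-treated nuclei, with stripes in brighter or inhibited ones. Because support for this mechanism is indirect, we will test for release by looking for quicker photobleaching recovery in treated, undamaged cells. Conclusions will be restricted to the conditions that reveal recruitment and will not extend to unperturbed endogenous protein.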